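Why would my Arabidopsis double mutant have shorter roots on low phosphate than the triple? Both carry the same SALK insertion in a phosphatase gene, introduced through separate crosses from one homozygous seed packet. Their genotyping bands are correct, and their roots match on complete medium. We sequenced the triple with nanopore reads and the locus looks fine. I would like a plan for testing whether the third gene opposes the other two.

You might begin with complementation of the third gene, but first sequence the double. One PCR-homozygous packet can yield lines with different rearrangements beside the insertion, unnoticed on complete medium, so the triple cannot vouch for it. Assemble each line's locus from long reads of your experimental generation. Divide depth over several hundred kilobases on either side by the genome median: about 1 is normal, while 1.5 or 2 suggests a heterozygous or homozygous duplication. Then confirm the root difference using an independent phosphatase allele.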